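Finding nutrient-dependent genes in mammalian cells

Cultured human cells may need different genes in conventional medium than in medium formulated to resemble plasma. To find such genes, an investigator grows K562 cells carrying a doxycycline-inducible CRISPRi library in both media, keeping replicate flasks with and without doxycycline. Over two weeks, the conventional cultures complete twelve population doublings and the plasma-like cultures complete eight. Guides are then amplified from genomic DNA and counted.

Ideally, a guide with equal costs in both media would show 1.5 times the log2 fold change in the longer screen. In practice, repression takes time and some cells escape it, so dividing by population doublings can invent nutrient dependencies. Plot the longer screen against the shorter, and correct the counts if the trend bends or its slope differs from 1.5.

The correction operates on each lineage's own doublings, n = m + log2((x + 0.5)/b). Here m is population doublings, x is induced counts per million, and b is the corresponding uninduced mean in that medium. Using well-covered guides, normalize n jointly across every induced flask by cyclic LOESS, available in limma. The adjusted values, n*, yield new induced counts, b × 2^(n* − m), which are scaled to the original sequencing depths and rounded.

Analyze these alongside the unchanged uninduced counts, testing the medium-by-exposure interaction in DESeq2. A second plot decides how to code exposure: induction status for a slope near one, or doublings under induction for a slope near 1.5.

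This lightly tested approach assumes that most comparably depleted guides are indifferent to the medium. Single-guide growth assays provide the check, and equalizing doublings remains the better design.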